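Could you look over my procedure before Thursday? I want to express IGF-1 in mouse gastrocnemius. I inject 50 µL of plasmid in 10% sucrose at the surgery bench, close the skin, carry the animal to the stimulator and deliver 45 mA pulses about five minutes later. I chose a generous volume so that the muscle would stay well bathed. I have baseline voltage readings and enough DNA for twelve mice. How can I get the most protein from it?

Those five minutes between benches erase the field advantage of sucrose. Even with your generous volume, conductance returns about 40% of the way within a minute and reaches baseline, perhaps higher, by five. At fixed current, the field falls accordingly, and one minute can cost roughly half your expression.

Bring the stimulator to the surgery bench and arm it with room for twice your baseline voltage. Inject, pulse at once with the electrodes centered in the bolus, and suture afterward. Timing evidence is limited, so verify that current divided by voltage falls below baseline.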